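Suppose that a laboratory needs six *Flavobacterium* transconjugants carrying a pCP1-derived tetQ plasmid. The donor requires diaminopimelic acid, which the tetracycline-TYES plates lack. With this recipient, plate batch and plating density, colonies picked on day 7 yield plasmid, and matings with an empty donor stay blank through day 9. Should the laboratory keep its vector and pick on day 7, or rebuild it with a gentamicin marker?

Donor overgrowth is the obvious worry, but the missing supplement prevents it.

Less obviously, a week-old colony is being taken as a sign of transfer, which misleads whenever cells without the plasmid can also grow. In *F. psychrophilum*, for unknown reasons, tetracycline-TYES can yield hundreds of false positives by days 6–7, and changing to gentamicin gives cleaner selection.

That error requires recipients to form colonies unaided before picking day. These recipients do not, under the very conditions proposed, and the colonies that do appear contain plasmid. Rebuilding would therefore solve nothing. The laboratory should keep tetQ, plate at its usual density, pick six colonies on day 7, and restreak and confirm them as it normally would.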